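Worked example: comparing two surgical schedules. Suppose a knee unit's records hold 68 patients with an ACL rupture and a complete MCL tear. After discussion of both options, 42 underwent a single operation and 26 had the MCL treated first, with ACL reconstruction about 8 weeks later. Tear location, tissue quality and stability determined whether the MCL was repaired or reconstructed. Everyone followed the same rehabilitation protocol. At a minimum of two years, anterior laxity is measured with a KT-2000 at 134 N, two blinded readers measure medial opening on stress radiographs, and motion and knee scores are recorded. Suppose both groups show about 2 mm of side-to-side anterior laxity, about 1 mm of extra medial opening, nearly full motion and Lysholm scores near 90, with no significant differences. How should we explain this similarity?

The KT-2000 mainly tests how well the ACL graft restrains the tibia, while stress radiographs test the healed medial structures. Grafts and ligaments heal and remodel over many months, so by two years these measurements chiefly reflect graft placement, tension and healing. Both groups had both ligaments treated, with the same criteria for choosing the MCL procedure and the same rehabilitation. Staging may ease the early recovery of motion, but early stiffness has usually resolved or been treated by this point.

Because the schedule was chosen rather than randomised, worse knees might have gathered in one group and hidden an advantage. However, both groups finished close to normal, which leaves little room for either schedule to be much better in the patients who received it.

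The best explanation is that both schedules restore the same restraints, and an eight-week difference in timing leaves little lasting trace. Both worked well in these patients, although groups of 42 and 26 cannot exclude small differences or compare uncommon complications reliably.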